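Anyone extracting DNA from dried blood would expect a longer soak to release more. With hot guanidine thiocyanate, that holds for human DNA, but an overnight soak can leave scarce malaria parasite DNA undetectable. The reason is unknown, and the healthy human signal conceals the loss.

Polymer chemists meet a comparable reversal with the linker 1,3-diaminopropane. An excess makes acetoacetate networks soften at lower temperatures, probably because it forms rings in place of bridges, while nitrogen analysis still looks correct. Each process can be overdriven without its routine check giving any warning.

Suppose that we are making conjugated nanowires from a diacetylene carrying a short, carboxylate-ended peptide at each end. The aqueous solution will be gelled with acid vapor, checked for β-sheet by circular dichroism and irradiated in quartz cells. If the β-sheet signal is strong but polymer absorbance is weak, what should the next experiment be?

Acid exposure is our long soak or excess linker, and the β-sheet spectrum is our routine check. Trusting it could send us toward more acid, and possibly less polymer, or toward an unnecessary new synthesis.

Charge suppression can reduce polymerization in diacetylene peptides, apparently because the reaction demands a geometry that strong assembly does not ensure. A glutamate-bearing amphiphile does best at pH 7, where it remains liquid. For our two-ended molecule this is only a lead, to be tested as follows.

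1. Dissolve fresh material at about 5 mM without added salt, and adjust it to pH 7.
2. Prepare matching samples at pH 5 and 9, plus the original gel.
3. Irradiate all of them, including those that flow, and record spectra from 30 seconds to one hour.
4. Rank them by absorbance integrated from 400 to 700 nm. If the acid was excessive, a less acidic sample should beat the gel. Refine the pH around the winner.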